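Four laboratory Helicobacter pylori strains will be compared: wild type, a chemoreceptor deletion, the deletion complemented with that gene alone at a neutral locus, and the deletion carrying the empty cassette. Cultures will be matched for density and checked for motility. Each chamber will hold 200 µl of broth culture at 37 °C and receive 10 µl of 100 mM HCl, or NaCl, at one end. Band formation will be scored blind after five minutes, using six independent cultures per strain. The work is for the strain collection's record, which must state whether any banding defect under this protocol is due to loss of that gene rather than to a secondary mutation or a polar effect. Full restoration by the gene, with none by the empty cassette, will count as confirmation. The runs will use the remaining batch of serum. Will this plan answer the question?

The two alternative explanations make clear predictions. A secondary mutation elsewhere would remain in the complemented strain, and so would any disruption of downstream genes at the deletion site. Supplying the chemoreceptor gene alone at a neutral locus should repair neither. The empty cassette covers the possibility that the insertion or its marker restores banding. Full rescue by the gene, with none by the cassette, would therefore distinguish the explanations as the record requires.

Could the acid give a misleading band? It can repel swimming cells, but near the point of addition it can also stop them, leaving cells where they would otherwise have cleared. Fully mixed, the dose is just under 5 mM before buffering by the broth, so the harshest exposure should be local and brief. A band formed merely by immobilisation or precipitation should appear in the deletion too, and would not produce the required pattern of loss and rescue. The NaCl chambers cover the disturbance of adding liquid and chloride.

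Buffering by serum, along with ammonia from urease if urea is present, could weaken the gradient. All four strains will share the same medium, however, and the wild type will show whether enough stimulus remains. Using the last of one serum batch keeps that comparison consistent. Another batch might change the strength of banding, but would not undo a genetic conclusion drawn from strains tested side by side.

Matching density and checking motility address the obvious ways for a culture to fail without a sensing defect. Five minutes is too short for growth differences to matter, and blind scoring of six independent cultures is adequate for a clear loss and restoration. Expression from the neutral locus could be too high or too low and give only partial rescue, but that would fall short of the stated criterion, so it would not create a false confirmation.

I am confident that this plan can support the statement the collection needs, and I would run it as written with the remaining serum.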